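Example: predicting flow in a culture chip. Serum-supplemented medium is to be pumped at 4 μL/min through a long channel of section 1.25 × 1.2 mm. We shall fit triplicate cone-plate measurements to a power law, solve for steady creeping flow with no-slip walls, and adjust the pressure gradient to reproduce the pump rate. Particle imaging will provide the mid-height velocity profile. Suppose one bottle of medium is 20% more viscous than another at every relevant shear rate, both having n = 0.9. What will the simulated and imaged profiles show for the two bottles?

Your pump fixes the flow rate, so the first thing to check is whether viscosity variation can reach the velocity field. In steady creeping flow of a power-law fluid, the consistency factor scales the required pressure gradient, while geometry and n set the profile's shape. A uniform 20% difference, whether real or caused by rheometer refills, therefore cancels exactly. With a Reynolds number below roughly 0.1, inertia will not disturb that.

An error in n would not cancel. Serum proteins can form a film at the rheometer's air interface and mimic shear thinning, particularly at your low wall shear rate of roughly 0.3 per second, whereas the filled channel has no such surface. But even if the medium were really Newtonian, using n = 0.9 would underestimate the peak velocity by only about 2–3%, and equally for both bottles.

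You should get identical simulated profiles, and imaged profiles that overlap within measurement error. Both will be nearly parabolic, slightly blunted, and zero at the walls, with a mean over the section of 44 μm/s and a central peak of roughly 90 μm/s. The more viscous bottle will need a 20% greater pressure gradient and exert 20% more wall shear stress.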